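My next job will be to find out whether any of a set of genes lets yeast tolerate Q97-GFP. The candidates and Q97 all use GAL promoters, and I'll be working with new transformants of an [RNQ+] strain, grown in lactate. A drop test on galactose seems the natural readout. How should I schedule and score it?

I need one extra night in the schedule. If I plate straight from lactate, a real co-induced suppressor, even Hsp104, will give just a sprinkling of colonies that I could mistake for background. After a night in 2% galactose, it gives even growth, whereas inactive genes still don't rescue.

So I'll preinduce candidates, Hsp104 and empty vector side by side, match their densities, and spot tenfold dilutions. Sparse colonies on any direct plates depend on the gene, so I'll count them relative to the vector. My hits will be whatever outgrows the vector in the preinduced set.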